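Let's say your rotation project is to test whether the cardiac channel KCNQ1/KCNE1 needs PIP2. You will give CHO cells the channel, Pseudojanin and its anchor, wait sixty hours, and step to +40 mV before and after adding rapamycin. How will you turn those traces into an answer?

You might divide after by before. But these constructs take away almost all of this current before you open the rapamycin, and your ratio cannot see that. Different labs get different results, so look for yourself. Transfect matched cells with dead enzyme and anchor. Choose cells because they glow, and keep the ones that barely conduct. Compare current over capacitance, drug-free, equally long after break-in. If the groups agree, compare their rapamycin responses. If the active group starts lower, report that loss, and say your ratio describes only what remained.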